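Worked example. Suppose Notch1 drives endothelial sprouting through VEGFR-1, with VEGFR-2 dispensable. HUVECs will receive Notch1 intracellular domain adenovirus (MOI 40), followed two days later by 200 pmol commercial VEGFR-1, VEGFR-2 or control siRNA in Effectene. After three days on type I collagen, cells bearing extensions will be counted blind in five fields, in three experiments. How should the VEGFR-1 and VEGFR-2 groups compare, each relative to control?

The Notch1 intracellular domain signals without ligand, so all three groups receive the same sustained push towards sprouting. Under the supposition, that signal passes through VEGFR-1. Removing VEGFR-1 should interrupt it even though Notch remains active, whereas removing VEGFR-2 leaves the route intact.

The timing deserves a moment, because Notch has a two-day head start on the siRNA. This would hide the effect if the cells had already formed their extensions, or if the receptor made beforehand lasted through the assay. However, the extensions being scored develop during the three days on collagen. An effective siRNA lowers its message within roughly a day, VEGF receptors turn over on a scale of hours to about a day, and silencing usually lasts several days. VEGFR-1 should therefore be depleted for most of the sprouting period. Early activity and untransfected cells may leave some sprouting, but should not erase the difference.

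Adenovirus dose, Effectene exposure and siRNA amount are shared with the control, so their general effects on the cells do not favour either receptor group. Blind counting protects the comparison from scoring bias. The five fields should be averaged within each experiment, giving three independent values per group.

VEGFR-2 is the main receptor for many endothelial responses to VEGF, which makes it tempting to predict a fall in that group too. Here, though, the response is driven by activated Notch1, and VEGFR-2 is dispensable for it by assumption.

The VEGFR-1 siRNA group should have clearly fewer cells bearing extensions than the control, though probably not none, while the VEGFR-2 siRNA group should remain close to the control.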